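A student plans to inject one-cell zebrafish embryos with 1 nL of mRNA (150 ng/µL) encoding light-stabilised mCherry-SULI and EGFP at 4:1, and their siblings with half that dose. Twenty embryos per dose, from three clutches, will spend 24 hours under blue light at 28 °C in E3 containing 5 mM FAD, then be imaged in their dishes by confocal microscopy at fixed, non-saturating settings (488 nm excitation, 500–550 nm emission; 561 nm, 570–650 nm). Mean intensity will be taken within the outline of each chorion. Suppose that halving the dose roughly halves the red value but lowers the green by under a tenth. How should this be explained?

Let's begin with what this measurement assumes. Using green intensity as an expression reference works for embryos in ordinary E3, which is essentially nonfluorescent. Here we have added 5 mM FAD, which absorbs at 488 nm and emits around 525 nm, right in the EGFP window. It contributes very little with 561 nm excitation.

FAD is a weak fluorophore, so we need to size its contribution. At 488 nm it is roughly a few hundred times dimmer per molecule than EGFP, making 5 mM comparable to something like 20 µM EGFP. From about 30 pg of EGFP mRNA, we might roughly expect low micromolar protein in the tissue. A day of blue light will degrade some flavin, but there is a large reservoir, and some breakdown products fluoresce too.

Confocal sectioning won't rescue us, because small molecules cross the chorion and our outline includes the fluid around the embryo. That fluid lies in the focal plane and occupies much of the measured area. If green is a constant background plus a dose-proportional signal, a fall of under a tenth on halving the dose means EGFP supplies less than a fifth of the full-dose reading. That fits our rough estimate.

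Could EGFP expression be saturating instead? Both messages were diluted together and use the same translation machinery, yet the red halves. The detector is also unsaturated, so a green-only ceiling is unlikely.

The best explanation is that green mostly measures FAD in the medium, while EGFP probably halves along with mCherry. We shouldn't normalise red to this green or infer dose-dependent SULI stability from the ratio. We should dechorionate, wash and image in FAD-free E3, outline the embryo's tissue, and subtract identically treated uninjected siblings. Imaging those siblings in the FAD first should show nearly as much green as the injected embryos, confirming the cause.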